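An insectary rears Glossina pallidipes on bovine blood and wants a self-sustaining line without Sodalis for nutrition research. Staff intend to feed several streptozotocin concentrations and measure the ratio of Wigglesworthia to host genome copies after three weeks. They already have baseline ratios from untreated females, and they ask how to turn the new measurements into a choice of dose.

The ratio arises from counting bacterial and fly DNA, so it registers only harm that changes their proportions. Larvae also require working ovaries. In G. morsitans morsitans, 2.5–20 µg/ml withers those organs and ends births after cycle one without shifting the ratio, whereas uninterrupted feeding at 0.5 µg/ml gives fertile mothers and cleared young. It follows that reproduction must be measured directly. Those doses are unverified for this species and blood, so pilot perhaps 0.25, 0.5 and 1 µg/ml in every meal. Select the lowest giving Sodalis-free offspring and control-level deposition through at least two cycles.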